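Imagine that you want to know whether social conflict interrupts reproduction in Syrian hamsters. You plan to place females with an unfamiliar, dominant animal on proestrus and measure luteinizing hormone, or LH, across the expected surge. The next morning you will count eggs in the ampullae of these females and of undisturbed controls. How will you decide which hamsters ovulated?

An egg count comes about through two processes. The ovary releases eggs, and the oviduct carries them along. When you puncture the ampulla, you see only those that are at that spot at that moment.

In mice stressed on proestrus, this matters. Most with flat LH and empty ampullae have no eggs at all, but the occasional female has eggs further down. Look only in the ampulla and you will wrongly call her blocked. Did she ovulate early? Did her eggs travel faster? Either is possible, and their position won't tell you.

Now, we know this from very few mice of one strain, so you will have to find out whether it holds for hamsters. Collect both oviducts when your controls have eggs in swollen ampullae. Wherever you meet a flat or empty ampulla, take fine needles and open the tube all the way along, writing down each egg's location. Report females with lower eggs as a separate group whose timing is unconfirmed. Say that you detected no ovulation by collection only when both tubes are entirely empty.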